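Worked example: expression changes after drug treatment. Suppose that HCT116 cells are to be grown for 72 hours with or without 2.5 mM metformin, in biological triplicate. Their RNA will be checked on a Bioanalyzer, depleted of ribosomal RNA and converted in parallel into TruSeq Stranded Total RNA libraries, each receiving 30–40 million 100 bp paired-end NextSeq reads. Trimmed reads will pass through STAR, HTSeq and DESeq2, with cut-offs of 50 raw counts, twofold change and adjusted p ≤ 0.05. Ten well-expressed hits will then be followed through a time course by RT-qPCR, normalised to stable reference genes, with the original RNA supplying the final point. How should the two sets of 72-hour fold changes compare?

Both methods will measure the same RNA at 72 hours, so differences between cultures or extractions cannot separate their results. Each also compares a gene with itself across conditions, which means that transcript length and other gene-specific biases largely cancel. DESeq2's size factors and the stable reference genes should put those ratios on comparable scales.

One consideration is that hits chosen for passing a threshold tend to have slightly overestimated effects. For that to produce a disagreement here, much of the apparent change would have to be noise specific to sequencing. Well-expressed genes at 30–40 million reads will have hundreds or thousands of counts per sample, giving counting errors of roughly a few per cent, far below a twofold change. Any chance biological variation in the triplicates is shared by both assays.

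With efficient primers, the qPCR value of −ΔΔCt estimates the same quantity as DESeq2's log2 fold change. A gene induced fourfold in the sequencing data should thus cross the threshold about two cycles earlier after normalisation, and one that is halved should cross about one cycle later.

The two sets of 72-hour fold changes should agree closely, with the same direction for all ten genes and similar magnitudes. Plotted against each other on log2 axes, they should lie near the line of equality, with scatter of roughly a few tenths of a unit.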